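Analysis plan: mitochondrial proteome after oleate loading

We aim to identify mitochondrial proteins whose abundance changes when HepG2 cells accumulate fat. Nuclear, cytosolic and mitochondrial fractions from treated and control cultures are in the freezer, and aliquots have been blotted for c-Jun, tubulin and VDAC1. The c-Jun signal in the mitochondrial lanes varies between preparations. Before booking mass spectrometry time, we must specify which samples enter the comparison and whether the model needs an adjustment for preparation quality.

Sample eligibility will rest on a new blot for histone H3. The existing c-Jun results cannot measure nuclear carryover, because c-Jun also resides in HepG2 mitochondria. Excluding samples on that basis could discard clean material and, if oleate alters the mitochondrial pool, bias the treatment comparison.

We will run 15–20 µg of every fraction at equal loading, retain the dye front and transfer to a 0.2 µm membrane. A blot will count only if its nuclear lane gives strong H3. Mitochondrial samples will qualify when VDAC1 is enriched, tubulin is faint and H3 is at most barely visible on a long exposure, whatever their c-Jun content. Samples with clear H3 will be prepared again with gentler homogenization.

The abundance model will contain no c-Jun covariate or correction. Its mitochondrial share is not established, so neither a subtraction nor a cutoff can be justified.

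These criteria leave endoplasmic reticulum and other co-pelleting organelles untested. Hits will therefore be reported as changes in a mitochondria-enriched fraction, and any new claim of mitochondrial residence will require independent localization.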